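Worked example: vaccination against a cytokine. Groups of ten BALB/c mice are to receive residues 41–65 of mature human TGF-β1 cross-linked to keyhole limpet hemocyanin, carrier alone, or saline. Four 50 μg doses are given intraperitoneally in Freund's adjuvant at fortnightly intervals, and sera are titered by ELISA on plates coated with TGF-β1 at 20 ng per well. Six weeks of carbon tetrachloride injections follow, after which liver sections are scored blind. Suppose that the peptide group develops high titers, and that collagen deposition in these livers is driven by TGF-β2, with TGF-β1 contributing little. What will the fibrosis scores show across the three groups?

Let's start with what the titers tell us. We have antibodies that bind plate-coated TGF-β1, but even if they neutralize it completely, we have removed only a minor contributor. To reduce collagen, we need them to block TGF-β2.

Could they? The mature isoforms are roughly 70% identical, and this peptide is similarly conserved, so some cross-binding is plausible. However, the differences are scattered along residues 41–65, leaving only short identical runs, and most antibody footprints would include at least one mismatch. We would also need the cross-reactive fraction to recognize folded TGF-β2, obstruct receptor binding, and capture much of the cytokine as it is activated locally in the liver. Weak binding to TGF-β2 on a plate would not surprise us, but sustained neutralization strong enough to shift a histology score is much less likely.

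We might also wonder whether Freund's adjuvant and hemocyanin alter liver inflammation. Any such effect is probably small beside six weeks of carbon tetrachloride, and the carrier group shares it.

So we expect substantial, similar fibrosis in all three groups, with little or no protection in the peptide group despite its high titers. If that group did score clearly below carrier, we would test its sera for TGF-β2 neutralization.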